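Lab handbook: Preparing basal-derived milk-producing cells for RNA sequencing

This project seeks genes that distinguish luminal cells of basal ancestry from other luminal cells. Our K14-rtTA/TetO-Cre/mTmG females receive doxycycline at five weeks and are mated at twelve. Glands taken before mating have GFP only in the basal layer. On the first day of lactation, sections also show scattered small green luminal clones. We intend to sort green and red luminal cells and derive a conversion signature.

Hold the sequencing until you have shown that induced mothers have more luminal labeling than mothers that never received doxycycline. This driver can leak in luminal cells during pregnancy, even after strictly basal labeling in virgins. The green sample could therefore consist entirely of cells of luminal ancestry, and its gene list would say nothing about conversion.

1. Breed never-induced females carrying every transgene, and collect them at the same parity and lactation day. Virgins miss the relevant period, and Cre-negative animals cannot reveal unwanted Cre activity. We need our own baseline because the evidence for leak is sparse and its mechanism is unknown.

2. Score clones per amount of epithelium, clone sizes and the labeled luminal fraction in both groups. Subtract the never-induced mean from the induced mean, using mice as replicates. Only the remainder can be credited to the pulse.

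3. Inspect each clone's basal neighbors in sections, since sorting destroys this information. A lack of green neighbors favors luminal recombination. Green neighbors mean little in a mostly green basal layer. Do not rely on negative K14 staining, because GFP persists long after brief promoter activity.

4. Verify any excess by labeling luminal cells almost completely with K8-rtTA, which needs its own never-induced group. Look for dilution by unlabeled cells in ducts and alveoli separately. This is necessary because the original pulse may have marked rare luminal cells. Expect a stable fraction in normal glands, and exclude expansion of unlabeled luminal cells if it drops.

5. Order libraries for a conversion signature only if these checks support basal input. Even then, the green gate will include background cells, because a sorter cannot tell why a reporter recombined.

Until the controls are scored, record the samples as "GFP-positive luminal cells, probable pregnancy-associated leak, basal origin not established."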